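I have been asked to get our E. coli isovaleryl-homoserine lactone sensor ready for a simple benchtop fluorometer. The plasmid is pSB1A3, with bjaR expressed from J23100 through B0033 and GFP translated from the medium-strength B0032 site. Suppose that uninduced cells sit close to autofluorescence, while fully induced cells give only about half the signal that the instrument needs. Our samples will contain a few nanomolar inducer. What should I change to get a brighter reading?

My first thought is the activator, because cutting BjaR translation does raise output when the gene starts out behind a strong site such as B0034. But ours already has B0033, so we have collected that gain. Going weaker still, to the level of an ACG start behind B0034, would give somewhat less output and need about five times as much inducer for a half-maximal response. Our samples can't spare that. This is an ordinary reporter problem, with room for some extra background. I will leave bjaR alone and move GFP to B0034.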